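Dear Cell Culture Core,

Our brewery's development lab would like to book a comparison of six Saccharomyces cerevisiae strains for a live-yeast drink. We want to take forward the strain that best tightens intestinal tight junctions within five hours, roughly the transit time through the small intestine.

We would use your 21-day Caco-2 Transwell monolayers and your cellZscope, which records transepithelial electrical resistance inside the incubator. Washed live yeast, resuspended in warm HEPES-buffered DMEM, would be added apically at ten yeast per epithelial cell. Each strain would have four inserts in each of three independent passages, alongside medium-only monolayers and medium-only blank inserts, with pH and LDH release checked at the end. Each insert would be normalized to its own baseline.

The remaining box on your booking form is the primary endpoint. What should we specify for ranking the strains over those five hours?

Live yeast at this dose will ferment the glucose in DMEM, and I would expect six strains to do so at quite different rates at 37 °C. Each will therefore produce its own amount of acid, ethanol and carbon dioxide, so I need to consider whether any of these could pass for a tighter junction.

Acid worries me only moderately, because you have HEPES and a final pH reading. Ethanol from this much glucose should stay at a fraction of a percent, and LDH would reveal outright damage. Warm medium and recording inside the incubator largely remove temperature as a cause.

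The gas is harder to dismiss. HEPES does not stop carbon dioxide forming, and over five hours bubbles could collect on the monolayer or beneath the upper electrode. Bubbles obstruct current, so the instrument could report rising resistance with no change in the junctions. Settled yeast might add a little more, depending on how each strain flocculates. Your baselines precede all this, your blanks contain no yeast, and pH and LDH could both look normal. I cannot say how large the error would be, but ranking on resistance risks selecting your most vigorous fermenter.

Subtracting a yeast blank would not reliably fix that, since bubbles lodge unpredictably. I would rather measure a small molecule crossing between the cells. A bubble on the electrode cannot affect that passage, and a loose yeast layer should hinder it far less than the epithelium does. Lucifer yellow suits the purpose because its fluorescence is fairly insensitive to pH. Mature monolayers pass very little, so it should accumulate for the whole exposure, and closely matched strains may still tie.

Please specify Lucifer yellow permeability from the apical to the basolateral side over the five hours, relative to medium-only monolayers from the same passage, with the lowest value ranking first. Keep resistance as a secondary time course. I would also add inserts containing each strain without Caco-2 cells, to check that the yeast do not themselves retain the dye.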